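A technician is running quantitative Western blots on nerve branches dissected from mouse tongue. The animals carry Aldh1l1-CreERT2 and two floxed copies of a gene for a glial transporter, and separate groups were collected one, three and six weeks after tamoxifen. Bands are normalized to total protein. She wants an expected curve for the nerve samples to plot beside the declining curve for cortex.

A band sums protein from every cell in the sample. Suppose Schwann cells contribute fraction f, and fraction r of them lose both alleles. After time t, with protein half-life h, the lost portion is f × r × (1 − 2^(−t/h)). Subtract that from one to obtain the curve.

A flat line assumes these cells escape, yet tongue Schwann cells express Aldh1l1 and this driver can reach them. Expect a decline toward 1 − fr. Its depth is unknown, so include tamoxifen-treated Cre-negative littermates at each time and test nerve DNA for recombination.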